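Can a properly performed test miss an ability that is present? Two types of the cattle bacterium Campylobacter fetus are distinguished by whether they release hydrogen sulfide, which blackens an indicator strip. Slow producers are still negative at the standard three-day reading and get the wrong name, though most show themselves by day five.

Similarly, the signal LIF triggers embryo implantation in mice on day four. In some mutants the uterus is ready only on day five, so a punctual injection fails where a later one succeeds. In both cases, a schedule suited to ordinary subjects makes lateness look like inability.

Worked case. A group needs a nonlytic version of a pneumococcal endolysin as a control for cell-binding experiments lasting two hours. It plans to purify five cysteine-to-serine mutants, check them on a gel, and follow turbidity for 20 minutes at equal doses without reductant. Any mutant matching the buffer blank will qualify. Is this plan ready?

The mutants stand where the slow bacteria and delayed uteri stood, and the screen could certify a working enzyme as nonlytic. That control might then burst the cells midway through a binding experiment. As with the strip, the cure is a later reading, with no need to move the dose.

Such mutants can lyse sigmoidally, showing little for an hour or more before catching up and killing about as well as wild type. The group should record for at least three hours at the binding experiment's dose and in its buffer, alongside enzyme-free cells. It should report lag and maximal rate separately for every mutant that lyses, and accept only one whose turbidity and viable counts track the control throughout.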